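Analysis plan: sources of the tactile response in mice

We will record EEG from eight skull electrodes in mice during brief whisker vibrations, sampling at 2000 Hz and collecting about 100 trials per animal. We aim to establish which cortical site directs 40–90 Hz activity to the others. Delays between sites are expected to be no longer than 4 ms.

In comparable rat recordings, jointly fitting all trials with a General Linear Kalman Filter at typical constants obscures the driver, however good the fit appears. We will treat this as a risk to check in mice. Each trial will get its own fit (eight lags, both constants 0.02), and squared partial directed coherence will be averaged afterward.

On mouse recordings with a known driver, we will run both strategies and bootstrap that driver's outflow lead over the runner-up across animals. We will adopt single-trial fitting if its 95% interval lies above zero, use joint fitting if it alone passes with plausible latency, and otherwise revise preprocessing, order and constants.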